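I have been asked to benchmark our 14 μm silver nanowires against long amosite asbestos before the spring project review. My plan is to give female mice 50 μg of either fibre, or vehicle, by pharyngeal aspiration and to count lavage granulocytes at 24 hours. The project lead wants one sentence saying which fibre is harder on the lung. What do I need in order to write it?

I need tissue as well. With this pairing and dose, amosite produces the worse lesions, yet its granulocyte count can fall below the wires' and even sit near vehicle. Lavage retrieves only loose airspace cells, so interstitial thickening and infiltrates around vessels go unrecorded. Adding protein, lactate dehydrogenase or total cells would not reliably catch them.

In well-replicated groups, I will wash one lung, note the volume returned, and have the other fixed unwashed and scored blind. Both get a neutrophil stain, to show whether washing leaves proportionally more behind with amosite. I will also list fibre numbers, since amosite supplies roughly a quarter as many per microgram.

Supposing the orders clash, I could safely write, "The wires gave more lavage granulocytes, while amosite gave more severe lesions." Writing "congestion trapped the cells" would overreach, as the count might be correct. So would calling my two rankings a more accurate measure.

I will therefore ask for room for two findings, and name a harsher fibre overall only if they agree.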